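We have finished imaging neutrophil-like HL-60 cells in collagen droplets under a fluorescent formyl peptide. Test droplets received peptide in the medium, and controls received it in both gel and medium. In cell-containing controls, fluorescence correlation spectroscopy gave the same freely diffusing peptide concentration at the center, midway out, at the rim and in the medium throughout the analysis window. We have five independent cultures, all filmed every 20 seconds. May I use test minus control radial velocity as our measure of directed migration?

Yes, that subtraction suits your experiment. It becomes misleading when equal added attractant leaves unequal free concentrations, as might happen if collagen adsorbs it or cells consume it. The control can then contain a weak gradient, and subtracting its drift discards some real response. You measured free peptide across the droplet and medium, with cells present and over the relevant period, and it was uniform.

Proceed with the ordinary analysis.

1. Convert each position to its distance, r, from the droplet center.
2. For each frame, average the change in r across cells and divide by the frame interval, which is one third of a minute. Positive values mean outward movement.
3. Average these velocities over the same window in test and control droplets.
4. Subtract control from test within each culture, then report the mean of the five differences with its confidence interval.

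Show both conditions alongside the difference, and describe the concentration measurements in your methods, since they establish that the control was gradient-free.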